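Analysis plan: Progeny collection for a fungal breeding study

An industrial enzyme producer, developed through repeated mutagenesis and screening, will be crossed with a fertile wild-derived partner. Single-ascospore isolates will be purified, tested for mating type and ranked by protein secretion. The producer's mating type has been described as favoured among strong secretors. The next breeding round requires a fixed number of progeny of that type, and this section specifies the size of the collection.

We will base collection size on the wanted type's frequency, p, in a pilot of 50–100 viable progeny typed before any secretion ranking. We will not assume one half, because rearrangements and harmful mutations in the producer may remove some meiotic products before even a random pick. The association with strong secretion will be evaluated against p and will not be used for sizing, since an enriched type can remain a minority. For k wanted progeny, the expected requirement is k/p isolates. We will add a sampling margin and budget cautiously using the lower confidence limit of p.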